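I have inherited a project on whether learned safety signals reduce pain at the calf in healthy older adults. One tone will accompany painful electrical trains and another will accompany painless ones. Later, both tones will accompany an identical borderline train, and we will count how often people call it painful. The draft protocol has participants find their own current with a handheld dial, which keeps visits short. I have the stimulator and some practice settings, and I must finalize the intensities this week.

My main worry is carrying the dial setting into testing. A train that feels borderline under someone's own control can hurt considerably more when imposed among painful trials. I would have guessed that aiming below threshold and dropping from five pulses to three would make pain rare, but it can still hurt roughly three times in four. Near threshold, a small overshoot flips many answers.

I will therefore correct downward and check the result.

1. I will anchor ratings at −50 for no sensation, 0 for pain threshold and +50 for the worst imaginable pain.
2. I will play a neutral tone during calibration so that it resembles testing.
3. Participants will dial five pulses, each 0.5 ms long and separated by 5 ms, to −5 or lower.
4. At that current, I will begin with one pulse for painless trials, seven for painful trials and no more than three for tests.
5. Most importantly, I will pilot the real task, with the computer slipping tests unpredictably among conditioning trials. I want the proportion rated above zero, averaged over both tones, to be near 50%.
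6. If it is too high, I will try two pulses or a target of −10. Both are untested, so I will pilot again and lengthen the painful train if it stops hurting.
7. I will recalibrate between blocks, keep the test train identical for both tones, and log current, mean rating and proportion painful by block.

Recalibration will not remove the bias, because people regain the dial each time. Nor should I take rising currents as reassuring evidence of habituation. If ratings rise too, I will suspect that people are turning the current up too far.

My outcome will be the within-person difference between tones, since distance from 50% also reflects calibration. The evidence is thin, comes mainly from young adults and leaves the cause unsettled, so my own pilot must decide the correction for this group.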